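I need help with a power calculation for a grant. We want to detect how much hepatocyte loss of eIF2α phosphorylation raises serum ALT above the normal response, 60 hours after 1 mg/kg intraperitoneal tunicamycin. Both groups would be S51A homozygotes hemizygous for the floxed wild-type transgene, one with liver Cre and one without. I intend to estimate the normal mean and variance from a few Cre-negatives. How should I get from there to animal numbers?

Change the reference group before calculating anything. Your Cre-negative homozygotes appear healthy, but this challenge causes extensive hepatocyte death and kills them within three days, possibly because the abundant transgene mRNA adds so little protein. Any ALT values at 60 hours would come from injured survivors, giving you the wrong mean and variance for a normal response.

1. Make Cre-negative heterozygous transgene carriers the baseline. Most survive this dose, and your cross may already supply them.

2. Keep rescued homozygotes as a separate group of possible partial loss-of-function mutants, against which to measure the deletion alone.

3. Pilot all three groups with humane endpoints, first trying 24 hours or sooner. If 60 hours is essential, pilot a lower dose.

4. Estimate the standard deviation, s, of log ALT, and choose the smallest log difference, d, worth detecting. For 80% power at a two-sided 5% level, each pairwise comparison needs about 16 × (s/d)² mice per group.

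Write the grant for three groups, and set their final sizes from that pilot.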